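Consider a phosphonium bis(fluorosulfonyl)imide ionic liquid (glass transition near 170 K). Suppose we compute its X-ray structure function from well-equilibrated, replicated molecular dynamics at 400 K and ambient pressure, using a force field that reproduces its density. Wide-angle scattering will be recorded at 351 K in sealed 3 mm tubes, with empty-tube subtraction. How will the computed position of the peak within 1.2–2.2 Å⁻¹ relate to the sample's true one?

The X-ray structure function is a Fourier transform of the atomic pair correlations, weighted by each atom's scattering power. In an ionic liquid, the peak between 1.2 and 2.2 Å⁻¹ arises mainly from adjacent ions and neighbouring alkyl segments, and its position corresponds approximately to 2π divided by their separation. That separation is set by molecular size and packing, so a force field that reproduces the density should place the peak well.

The simulation is 49 K hotter than the sample, which raises the question of whether expansion spoils the comparison. A typical volume expansion coefficient for such liquids is roughly 6 × 10⁻⁴ K⁻¹, giving about 3% more volume and 1% longer distances. For a peak near 1.4 Å⁻¹, that means a shift to lower q of roughly 0.015 Å⁻¹, or perhaps twice that if the contacts expand more than the average. The peak itself is several tenths of an inverse ångström wide. A much larger shift would require a change in local packing, but both temperatures are more than twice the glass transition temperature, where the liquid's structure changes gradually.

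The computed peak should therefore fall very close to the true position at 351 K, probably within a few hundredths of an inverse ångström. Temperature will nudge it toward lower q and broaden it slightly, by an amount comparable to ordinary force-field error. The two positions can be compared directly.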